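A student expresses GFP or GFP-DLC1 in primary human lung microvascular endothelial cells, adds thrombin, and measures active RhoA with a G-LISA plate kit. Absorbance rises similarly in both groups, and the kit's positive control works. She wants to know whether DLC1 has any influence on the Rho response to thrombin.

Each well received lysate from entire endothelial cells, although DLC1 can act locally.

**1. Why might the matching absorbances mislead her?**

DLC1 can block Rho activation at the basal membrane while total RhoA-GTP rises normally. Lysis mixes that pool with everything else. Pull-downs can miss the inhibition, and G-LISA probably does too, although a direct comparison is lacking. Imaging sister cultures would check this.

**2. What should she measure?**

She should coexpress dT-2xrGBD, a sensor that relocates to endogenous Rho-GTP, with GFP, GFP-DLC1 or catalytically dead DLC1-R677E in cells on fibronectin-coated glass. Total internal reflection fluorescence (TIRF) microscopy isolates the basal plane. She should image every 10 seconds, from 3 minutes before thrombin until 12 minutes after, then divide each footprint's background-subtracted mean intensity by its prestimulus mean.

**3. What would support local inhibition?**

At a preset time near 2 minutes, across at least three independent experiments, both controls should rise while wild-type DLC1 stays nearly flat and bulk activation persists. Vehicle additions and an inert membrane marker help exclude movement artifacts.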